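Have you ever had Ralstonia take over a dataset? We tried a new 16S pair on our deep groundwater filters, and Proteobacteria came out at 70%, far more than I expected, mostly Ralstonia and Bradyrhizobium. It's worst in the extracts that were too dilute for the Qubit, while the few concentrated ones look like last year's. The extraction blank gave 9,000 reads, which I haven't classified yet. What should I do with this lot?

This looks like reagent contamination. Ralstonia and Bradyrhizobium are classic kit contaminants, and they take over when there's little sample DNA. The new primers are a less likely cause, since your concentrated extracts still resemble last year's.

- Classify the blank first. Finding the same dominant ASVs there would largely settle it. If it resembles your concentrated samples, suspect carryover between wells.

- Run no-template controls with old and fresh PCR reagents, including the new primer stocks, alongside the extraction blank. If only that blank amplifies, suspect the extraction.

- Flag contaminants by ASV, since both genera can also live in groundwater. The decontam package helps, but one blank and unmeasurable concentrations give it little to work with.

- Measure 16S copies by qPCR. Keep samples well above the blank, say tenfold or more, and report those near it as too low to profile. Removing contaminant reads won't make those reliable.

The concentrated samples are probably usable. For important weak ones, extract any spare filter with a fresh kit lot, a small elution volume and at least three blanks, including an unused filter. Repeating the PCR only helps if the contamination entered there. If you have to resample, filter considerably more water.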